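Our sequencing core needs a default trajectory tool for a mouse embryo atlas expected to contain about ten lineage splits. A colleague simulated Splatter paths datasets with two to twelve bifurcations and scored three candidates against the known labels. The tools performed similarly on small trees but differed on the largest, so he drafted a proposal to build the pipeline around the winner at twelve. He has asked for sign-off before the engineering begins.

I would withhold sign-off, because the choice rests on the datasets least likely to match their labels. Splatter changes expression from waypoint to waypoint without steering branches away from the existing tree. As splits accumulate, unrelated segments increasingly lie side by side, and tools join them. Tools differ greatly in their sensitivity to these short-circuits, so the winner may simply tolerate them best. The proposal needs the following work.

1. Measure the overlap first. Colour each embedding by true branch and look for segments folding back. Divide the number of nearest-neighbour edges between branches with no common branchpoint by the total number of edges. This ratio has not been validated, so read it alongside the plots.

2. Locate its source by computing the ratio in normalized expression space and in each embedding. High values throughout point to the simulation, and a high value in one embedding points to that reduction. Retain more dimensions for larger trees, since two or three often cannot keep branches apart, and try several settings.

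3. Plot the ratio against split count, then accuracy against the ratio within each count. Base the decision on levels with little overlap and move the others to an appendix. This step could change the winner.

4. Generate a second series with a differently built simulator, such as PROSSTT, using equal cells per branch at every level. Screen it identically, and seek clean trees as large as the atlas requires.

5. Rescore branches with normalized mutual information. Score ordering along the longest true trajectory with gamma = (C − D)/(C + D), where C and D count concordant and discordant cell pairs.

I will approve a tool whose lead survives on well-separated trees from both simulators. A lead found only on overlapping trees is relevant only if the embryo data have similar geometry.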